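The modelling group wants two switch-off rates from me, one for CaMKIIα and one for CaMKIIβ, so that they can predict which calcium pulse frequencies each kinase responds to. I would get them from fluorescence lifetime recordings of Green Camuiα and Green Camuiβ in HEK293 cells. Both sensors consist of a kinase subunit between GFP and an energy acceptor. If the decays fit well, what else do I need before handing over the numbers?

A CaMKII decay depends on neighbouring subunits, which prolong each other's activity by phosphorylation. My rates therefore assume properly built complexes. Yet in cleared HEK293 lysate, much of Green Camuiβ is smaller than a full complex, while Green Camuiα is full size. Whether that changes the decay is unsettled, but the model would treat any distortion as a property of β.

I need lysates of the β sensor and of β carrying GFP alone. I'll run both through a size-exclusion column, following GFP fluorescence, with GFP-tagged α marking full complexes. Later peaks mean smaller species. I'll also blot the supernatants and pellets for GFP after denaturing electrophoresis.

The blot gets read first. Fragments mean dealing with cleavage and repeating. If most protein pellets, or both β constructs run late, I'll change the extraction and track untagged β with a CaMKII antibody. If an intact sensor alone runs late, new linkers are my first thing to try, followed by another run.

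Once both are intact and full size, I'll calibrate the sensor and fit the rates.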